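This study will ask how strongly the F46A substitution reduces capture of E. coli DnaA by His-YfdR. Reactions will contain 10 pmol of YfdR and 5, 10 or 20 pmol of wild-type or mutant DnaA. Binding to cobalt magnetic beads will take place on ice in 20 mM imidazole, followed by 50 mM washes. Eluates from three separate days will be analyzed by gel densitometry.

Both bands will be converted to picomoles using standard curves. For each variant and dose, we will calculate:

Net DnaA = DnaA recovered with YfdR − DnaA recovered without YfdR.

We will not divide by eluted YfdR. Its recovery climbs with wild-type DnaA dose, whereas matched F46A produces no increase, so that division would obscure part of the mutant's loss in recovered DnaA. The final figure will compare net DnaA at equal doses, with a second panel showing YfdR recovery alongside a YfdR-only control.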